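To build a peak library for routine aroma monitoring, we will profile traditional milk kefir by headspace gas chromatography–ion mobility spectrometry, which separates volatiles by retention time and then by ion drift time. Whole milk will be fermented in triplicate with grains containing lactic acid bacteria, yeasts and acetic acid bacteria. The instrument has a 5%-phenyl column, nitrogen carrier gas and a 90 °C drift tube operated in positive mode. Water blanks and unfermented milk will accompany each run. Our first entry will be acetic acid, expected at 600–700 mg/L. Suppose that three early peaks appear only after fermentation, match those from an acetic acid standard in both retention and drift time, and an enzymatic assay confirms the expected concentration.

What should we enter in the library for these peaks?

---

Three peaks from one small acid need explaining. Could they be background from the milk, vials or instrument? Their absence from the controls argues against that, and the enzymatic assay establishes that acetate is present. However, it measures the liquid and cannot identify what reaches the detector.

How much acid actually enters the headspace? With a pKa of 4.76, more than half is undissociated at typical kefir acidity, but it strongly prefers water. Its air-to-water concentration ratio is only about one in a hundred thousand at room temperature. It also tends to adsorb and tail on a 5%-phenyl column. Even 600–700 mg/L could therefore give a modest, smeared signal.

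Could ionisation produce three signals anyway? One compound can form a protonated monomer, a proton-bound dimer and sometimes another cluster or fragment. These form after the column, so they must share a retention time. Peaks at different retention times instead represent different species travelling through it. Matching the standard does not tell me which case applies.

Why would other species appear in both standard and kefir? Acetic acid can contain traces of acetaldehyde or acetate esters, and it forms esters with any alcohol present. Kefir's microbes also produce acetaldehyde and ethyl acetate, so these would appear only after fermentation. Ethyl acetate escapes water several hundred times more readily than acetic acid and ionises well in positive mode. An impurity of a tenth of a percent could thus rival the acid's signal and match in both dimensions.

For now, I would enter the peaks as unassigned fermentation features also seen in the acetic acid standard. Misidentification is a substantial risk, though I cannot name the compounds from these observations. Before upgrading them, overlay their retention profiles, and rerun standard and kefir adjusted to about pH 7.5, where over 99% of the acid becomes involatile acetate while neutral volatiles largely persist. Only signals that coelute and collapse on neutralisation should be grouped under one acetic acid entry.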